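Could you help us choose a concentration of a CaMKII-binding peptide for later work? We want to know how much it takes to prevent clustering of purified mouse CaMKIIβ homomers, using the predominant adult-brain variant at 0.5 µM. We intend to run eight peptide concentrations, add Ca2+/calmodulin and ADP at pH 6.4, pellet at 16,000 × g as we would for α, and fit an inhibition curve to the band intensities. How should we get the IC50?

Induced pelleting of pure β at this concentration is barely visible at 16,000 × g and clear at 100,000 × g. Your planned curve would therefore start almost at background, leaving the peptide next to nothing to inhibit. Even a good blocker could look inactive.

Pre-clear the kinase at 100,000 × g for 45 min at 4 °C. At every peptide concentration, including zero, set up a 5 min induced reaction and a non-induced partner at pH 7.4 with 50 mM EGTA and no calcium, calmodulin or ADP. Add pH 6.4 EGTA tubes to see what acidity alone contributes. Spin everything at 100,000 × g for 30 min at 4 °C, then immunoblot both fractions.

Calculate the pelleted fraction as pellet/(pellet + supernatant), correcting for the share loaded. Subtract the matching control, and divide by the corresponding difference without peptide. Some of the extra pellet might be free holoenzyme, so call the midpoint an IC50 for induced sedimentation. Fit that value from the 100,000 × g series and choose your working concentration from it.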